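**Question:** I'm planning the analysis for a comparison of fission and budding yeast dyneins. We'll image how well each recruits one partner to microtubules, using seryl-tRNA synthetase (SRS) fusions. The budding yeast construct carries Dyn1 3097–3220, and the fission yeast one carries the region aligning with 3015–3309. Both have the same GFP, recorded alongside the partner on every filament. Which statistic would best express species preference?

**Best answer:** Most readers will worry about unequal microtubule coverage, but your GFP channel lets you correct for that.

What it can't correct is that the two domains are mounted differently. If supporting helices regulate a domain, different attachments can favour different conformations, and a difference of state then passes for a difference of sequence.

In budding yeast alone, 3015–3309 acts as the weak stalk register. It binds microtubules some ninefold less tightly than the 3097–3220 graft, and can recruit less partner at equal occupancy. Your fission yeast fusion may do likewise, creating a false preference for budding yeast, although alignment alone can't establish that.

Match the designs before choosing a statistic. Put the fission yeast equivalent of 3097–3220 directly on the same SRS helices, without linkers. Measure all three microtubule affinities, expecting about 1 µM for the budding yeast graft. Tighter binding by the new graft than by its longer version would support the suspicion. Then compare the two grafts' slopes of recruited partner against bound fusion.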